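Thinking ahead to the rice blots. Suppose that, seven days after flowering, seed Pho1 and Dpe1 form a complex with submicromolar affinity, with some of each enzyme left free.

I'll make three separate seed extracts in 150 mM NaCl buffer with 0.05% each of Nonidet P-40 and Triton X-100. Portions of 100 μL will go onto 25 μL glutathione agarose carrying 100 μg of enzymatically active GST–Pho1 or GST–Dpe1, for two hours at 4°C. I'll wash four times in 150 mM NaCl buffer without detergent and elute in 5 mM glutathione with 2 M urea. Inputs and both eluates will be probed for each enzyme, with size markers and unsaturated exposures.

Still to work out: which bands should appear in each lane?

Picture a free Dpe1 molecule from your extract meeting the GST–Pho1 beads. It is cold, in mild detergent and near-physiological salt, so it should stay folded. Within the resin it encounters roughly 30 μM bait, far above the dissociation constant, and has two hours to bind. Molecules released from seed complexes will also tend to land on the excess bait. Free Pho1 has much the same experience with GST–Dpe1.

During the washes, that molecule may let go, but it is surrounded by vacant bait and is likely to rebind before escaping. Four ordinary washes should cost some signal without erasing it. Glutathione then releases the bait, and it doesn't matter if urea separates the partners, because both enter the eluate.

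Could either enzyme simply stick to GST or agarose? It would have to survive four washes in amounts comparable to affinity capture. For soluble enzymes loaded in salt and detergent, I'd expect faint background at most. A GST-only lane would document that, but it doesn't change the prediction.

Your inputs should show native Pho1 at roughly 105 kDa and native Dpe1 at roughly 60 kDa on their respective blots. The GST–Pho1 eluate should show native Dpe1 with anti-Dpe1, plus a very strong fusion band at roughly 130 kDa with anti-Pho1. The GST–Dpe1 eluate should show native Pho1 with anti-Pho1, plus a very strong fusion band at roughly 85 kDa with anti-Dpe1. Because both enzymes form oligomers, a weaker native band of the bait's own enzyme could come along through bridging or subunit exchange, although bait breakdown products could look similar. The reciprocal native partner bands are your evidence of association, and you'll probably need diluted eluates to keep the bait bands unsaturated.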